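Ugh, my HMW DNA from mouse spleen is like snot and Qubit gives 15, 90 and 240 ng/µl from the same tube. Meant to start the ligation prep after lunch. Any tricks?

Your DNA is probably very long and unevenly dissolved, so don't trust any of those readings. Dilute it two to threefold in EB or TE, warm it at 50 °C for 30 to 60 minutes, and mix slowly with a wide-bore tip.

Unless you need ultra-long reads, pass it through a 26G needle five times, which evens it out and usually improves ligation yield.

Then Qubit the top, middle and bottom with the broad range kit, vortexing those aliquots hard first. If they agree within about 20%, go ahead after lunch.

If it's still stringy, leave it overnight at room temperature. Spleen is easy to overload, so if it's also cloudy or brownish, repeat the proteinase K digestion and clean it up, and use less tissue next time.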